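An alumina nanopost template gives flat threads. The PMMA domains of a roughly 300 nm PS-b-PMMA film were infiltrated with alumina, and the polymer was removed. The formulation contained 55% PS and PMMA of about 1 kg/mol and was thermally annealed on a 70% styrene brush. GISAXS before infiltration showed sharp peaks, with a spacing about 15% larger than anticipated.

Most people would regraft the brush or anneal longer. Neither is likely to help, because horizontal cylinders are the expected arrangement for this blend. The 70% styrene rule applies to neat copolymer. Abundant short chains probably enrich at the substrate, where horizontal cylinders let the PS matrix and its homopolymer cover the PS-rich brush. Faster ordering does not make them stand.

To diagnose this, follow the primary peak q* through untreated films, starting at low homopolymer loading. A dominant in-plane peak near (√3/2)q* indicates horizontal cylinders and explains the extra 15% without swelling. Confirm with a cross section.

If you need posts, screen brushes and loadings using the actual blend, with neat copolymer as a control. Do not accept hexagonal dots as proof, since PS-rich blends can form spheres.

If walls would serve, use PMMA-rich additions to reach lamellae. These mostly stand upright on this brush, even through 300 nm, probably because both homopolymers then reach the substrate. This guidance rests on one copolymer, brush and thickness, so section each new formulation.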